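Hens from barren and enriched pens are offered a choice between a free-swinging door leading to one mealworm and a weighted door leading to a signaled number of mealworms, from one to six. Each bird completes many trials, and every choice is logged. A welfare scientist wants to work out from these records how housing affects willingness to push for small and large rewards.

Most people would fit one mixed model to all birds. However, suppose a fraction p always pushes the weighted door, while the remainder push at rate f. The mean is then p + (1 − p)f, exceeding f by p(1 − f). A larger p thus inflates effort most at small rewards and can offset a deficit at large ones. Normal random effects may miss this mixture. So count always-pushers by housing and report comparisons both including and excluding them, since exclusion selects on the outcome. In human patients p can be roughly tripled, but evidence is inconsistent, so measure it in these hens.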